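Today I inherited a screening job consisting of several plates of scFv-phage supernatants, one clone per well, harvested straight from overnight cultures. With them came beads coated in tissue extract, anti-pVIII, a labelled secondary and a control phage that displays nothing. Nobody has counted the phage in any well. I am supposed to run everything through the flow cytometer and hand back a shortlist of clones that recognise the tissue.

Each reading will come from antibody on bead-bound phage, whether held by scFv or merely stuck. Richer cultures leave more stuck phage, so washing first could have me shortlisting good growers. I'll therefore add anti-pVIII at 1 µg/mL with the supernatant still present, shake for an hour, and only then spin and wash. That competition feels wasteful, but free phage probably soak up the surplus antibody while binders stay visible. Since this is not widely established, I'll first try both orders on control dilutions, ideally alongside a known binder, and choose the steadier background.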